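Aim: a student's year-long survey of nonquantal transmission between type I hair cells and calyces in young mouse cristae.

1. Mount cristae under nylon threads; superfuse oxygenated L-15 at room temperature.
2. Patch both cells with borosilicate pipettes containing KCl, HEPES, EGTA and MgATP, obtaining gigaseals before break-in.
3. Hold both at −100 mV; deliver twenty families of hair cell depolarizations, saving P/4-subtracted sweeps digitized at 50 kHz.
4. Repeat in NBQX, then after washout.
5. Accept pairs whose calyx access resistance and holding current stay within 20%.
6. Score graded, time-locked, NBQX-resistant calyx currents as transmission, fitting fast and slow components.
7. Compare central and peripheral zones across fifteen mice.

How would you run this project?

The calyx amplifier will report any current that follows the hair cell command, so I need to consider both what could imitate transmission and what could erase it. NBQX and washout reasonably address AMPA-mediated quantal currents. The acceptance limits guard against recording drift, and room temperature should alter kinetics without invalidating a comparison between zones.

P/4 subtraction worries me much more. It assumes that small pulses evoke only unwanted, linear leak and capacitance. Yet leak and capacitance are what show whether the hair cell is still sealed. Would anything else reveal a failure? The gigaseal is checked only before break-in, and both acceptance limits concern the calyx.

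An unsealed pipette of around 10 MΩ would pass about 10 nA per 100 mV. Positive-going commands could then drive potassium from its tip onto the neighbouring calyx, producing a graded, time-locked inward current that ignores NBQX. That would be scored as transmission without any intact hair cell.

I would run the survey with two changes. First, I would save unsubtracted sweeps from both cells. Second, I would require every block to show hair cell capacity transients during 10 mV test steps, plus voltage-gated activation and tail currents, excluding blocks where that electrode behaves like a plain resistor.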